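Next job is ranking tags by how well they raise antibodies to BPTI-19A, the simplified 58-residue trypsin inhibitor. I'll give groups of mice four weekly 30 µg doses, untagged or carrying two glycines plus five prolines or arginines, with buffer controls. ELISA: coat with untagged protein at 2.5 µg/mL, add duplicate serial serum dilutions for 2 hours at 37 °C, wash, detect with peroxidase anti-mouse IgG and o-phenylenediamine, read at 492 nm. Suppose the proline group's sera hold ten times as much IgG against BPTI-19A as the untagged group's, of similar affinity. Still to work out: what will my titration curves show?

Let's sketch absorbance at 492 nm against log serum dilution. Each curve starts high, perhaps on a plateau, and falls to background as the antibody runs out. With similar affinities, its horizontal position tracks the concentration of IgG that binds the coat.

One difference between our groups is that the proline mice saw a tag that isn't on the plate. They might make antibodies to the prolines or the junction, and we would miss those. That would matter if we wanted the total response to each immunogen, but we want antibodies to BPTI-19A itself. All 58 residues are shared, and every serum meets the same untagged antigen. Tag-specific antibodies simply wash away, leaving our supposed tenfold difference intact. Coating each group's wells with its own immunogen is what would spoil the comparison.

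We should also ask whether the shared plate and secondary antibody really treat the sera equally. Adsorption can hide parts of a small protein, and anti-mouse IgG can favor some subclasses. To erase a tenfold difference, though, nearly all the extra antibody would have to target hidden sites or belong to a poorly detected subclass. With the same protein core, molecules adsorbed in various orientations and a broadly reactive secondary, we would expect a modest distortion at most.

So we should see roughly parallel curves, with the proline curve shifted toward about tenfold greater dilution. That is one log unit, or about 3.3 twofold steps. If the untagged sera cross our chosen absorbance at 1:1,000, for example, the proline sera should cross near 1:10,000, while buffer controls stay near background. The curves may converge where the signal saturates, so we should compare dilutions at a common absorbance on the descending part. The arginine curve's position can't be predicted from what we have supposed.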